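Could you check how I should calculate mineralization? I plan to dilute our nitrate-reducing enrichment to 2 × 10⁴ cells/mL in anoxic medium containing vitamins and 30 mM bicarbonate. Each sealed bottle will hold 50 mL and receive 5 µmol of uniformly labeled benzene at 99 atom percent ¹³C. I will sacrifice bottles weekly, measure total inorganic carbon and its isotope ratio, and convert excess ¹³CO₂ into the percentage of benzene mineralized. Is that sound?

Yes, it is. The trouble with a heavily diluted benzene enrichment arises when growth or nitrite stands in for benzene, because both can increase substantially before any benzene is consumed. Your measurement follows the carbon itself. Benzene is the only labeled substrate, so excess ¹³CO₂ can come only from benzene, whatever else the cells oxidize.

1. Prepare parallel live bottles with unlabeled benzene to give the isotope baseline. Include sterile bottles with labeled benzene to check for label appearing in CO₂ without biological activity.

2. At each sampling, acidify replicate bottles to below pH 2 through the septum, leaving enough headspace for the released gas, and let them equilibrate.

3. Determine total inorganic carbon per bottle, N, counting both headspace and dissolved CO₂. Calibrate with bicarbonate standards in the same bottle format.

4. Measure the ¹³C/¹²C ratio, R, of the CO₂, keeping benzene vapor separate from it. Convert this to an atom fraction with x = R/(1 + R).

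5. Calculate the excess label as N × (x in the labeled bottle − x in the baseline bottles).

6. Divide by the excess label supplied, which is 6 carbons × 5 µmol × (0.99 − 0.011), or about 29.4 µmol, and multiply by 100.

Suppose that N is 1,500 µmol and the atom fraction is 0.010 above baseline. The excess is then 15 µmol, and about 51% of the benzene has been mineralized.

Work out each bottle separately before summarizing, since replicates can start at very different times. Some benzene carbon goes into biomass, so expect the final figure to stay below 100% even when the benzene is exhausted. That is consistent with your aim, because mineralization counts only the carbon that reaches CO₂. Go ahead with the conversion as planned, and report it as the percentage of added benzene mineralized.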